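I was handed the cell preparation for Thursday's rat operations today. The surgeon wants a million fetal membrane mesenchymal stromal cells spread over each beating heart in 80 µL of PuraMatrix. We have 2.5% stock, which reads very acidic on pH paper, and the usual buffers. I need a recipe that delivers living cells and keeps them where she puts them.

I should use the peptide unneutralized, at 0.8–1.0% final. NaOH would clump it and kill more cells, while sonicating the clumps would spare the cells but leave a coat that disappears within an hour, even if it grips a slide. I'll bring 26 µL of sonicated stock to 40 µL at 10% sucrose, then add 40 µL of cells in Hanks' solution at the operating table. They tolerate the resulting pH 4–5 for an hour. First I'll verify viability against saline and one-hour retention on a beating heart with the chest closed.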